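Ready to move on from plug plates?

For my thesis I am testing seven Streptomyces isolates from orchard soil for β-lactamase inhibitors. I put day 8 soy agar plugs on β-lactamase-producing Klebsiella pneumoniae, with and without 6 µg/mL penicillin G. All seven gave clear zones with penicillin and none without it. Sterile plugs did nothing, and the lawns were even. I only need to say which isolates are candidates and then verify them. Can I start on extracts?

Best answer: Go straight to confirming enzyme inhibition with nitrocefin. Extract the agar cultures with methanol, since ethyl acetate can leave polar inhibitors behind. Mix each extract with cell-free extract of your indicator, add nitrocefin, and compare the rate of color change with a matched solvent control. Slower hydrolysis supports an inhibitor.

Your reading of the plates is sound. Extra plates at 60 µg/mL are needed when isolates give no zone at 6 and are about to be scored negative, because weak activity can go unseen at that dose, however good the positive control looks. All seven of yours gave zones, so you have no negatives to recover. A higher dose would leave your candidate list unchanged. Your penicillin-free plates also argue against ordinary antibiotic activity as the explanation.

List all seven as candidates, giving the medium, culture age and penicillin concentration. Just avoid calling them clavulanic acid producers, since strains that make none can also give zones. If you later want that identification, run HPLC on imidazole-derivatized aqueous extracts alongside a standard.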